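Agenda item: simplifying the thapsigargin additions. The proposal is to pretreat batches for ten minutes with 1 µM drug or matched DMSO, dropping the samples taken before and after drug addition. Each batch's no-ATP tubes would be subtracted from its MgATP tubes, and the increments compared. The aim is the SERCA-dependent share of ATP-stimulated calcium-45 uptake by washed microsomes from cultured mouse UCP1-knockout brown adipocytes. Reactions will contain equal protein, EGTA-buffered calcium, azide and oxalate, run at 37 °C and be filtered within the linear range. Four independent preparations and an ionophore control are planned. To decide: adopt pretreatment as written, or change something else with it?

The drug and vehicle batches will share their protein concentration, solvent, calcium buffer and ten-minute wait. Any ageing of the membranes or effect of DMSO therefore falls on both. What else could separate them by the time uptake begins?

One candidate is their starting calcium load. In intact cells, thapsigargin empties the reticulum while control cells keep pumping, so pretreatment creates two different starting states. But these are washed microsomes waiting without ATP. SERCA is idle in both batches, and residual calcium should leak from both alike. Oxalate then holds luminal free calcium low during uptake, while EGTA buffers any small release outside.

Could the drug alter passive binding or the counts trapped on the filter? If so, that would also appear in the drug batch's own no-ATP tubes and be subtracted. The samples before and after addition would show what happens to calcium already accumulated, which is not needed to calculate the share of uptake that depends on SERCA.

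The MgATP tubes also differ from their blanks in powering other transporters. Brown adipocytes are rich in mitochondria, and without UCP1, contaminating ones might hold an ATP-driven potential well enough to take up calcium. Azide, however, inhibits both respiration and ATP hydrolysis by the mitochondrial ATPase. Plasma membrane and secretory pathway pumps should be largely spared by 1 µM thapsigargin, so they contribute to both increments and properly count toward the resistant remainder.

Might the faster vehicle reaction plateau first and understate the difference? Filtering within the linear range excludes that. Ten minutes at this concentration should be ample for such a tight-binding inhibitor, the ionophore will show whether the counts are inside vesicles, and four preparations give independent paired estimates.

Adopt the pretreatment as written. The SERCA-dependent share for each preparation is one minus the ratio of the thapsigargin increment to the DMSO increment.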